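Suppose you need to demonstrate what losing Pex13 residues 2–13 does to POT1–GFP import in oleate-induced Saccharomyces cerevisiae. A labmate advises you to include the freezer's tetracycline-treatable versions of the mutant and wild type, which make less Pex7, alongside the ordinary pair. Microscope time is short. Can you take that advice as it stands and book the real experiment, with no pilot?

Yes. For this deletion, cargo and growth condition, the effect is established. Ordinary Pex7 levels make the mutant look healthy, while about tenfold less leaves it with a pronounced PTS2 defect and spares wild type. You need no pilot, though the blot below belongs to the experiment itself.

1. Use strains with the riboswitch just upstream of the PEX7 start codon and a single C-terminal FLAG tag, so Pex7 can be both lowered and measured.
2. Grow them for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid, 0.25% Tween 40 and 250 µM tetracycline. This induces peroxisomes while limiting the carrier.
3. Image them beside the ordinary pair, including RFP–FOX2, to show that PTS1 import is spared.
4. Blot those same cultures, because unequal Pex7 would spoil the comparison.
5. Compare pelleted with total Pex7 in the ordinary pair, since the mutant accumulates it in membranes without any depletion.

Book the session, and report a mutant-only PTS2 failure as a requirement for the motif when Pex7 is limiting.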